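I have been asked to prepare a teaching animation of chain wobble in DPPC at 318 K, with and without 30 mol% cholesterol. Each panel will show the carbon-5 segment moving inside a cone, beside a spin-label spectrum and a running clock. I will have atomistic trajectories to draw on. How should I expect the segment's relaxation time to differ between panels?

Clashing clocks would be the obvious concern, but I can take both panels' timing from trajectories with known time steps.

More troublesome is that one drawing encodes two properties, extent and speed. Shrinking the space available to a random motion, with diffusion untouched, shortens its relaxation automatically. If I merely narrow the cone, my cholesterol panel will relax about 40% sooner. If I borrow the label's slowdown, it will take about twice as long. Either could teach something false.

I should expect a much more ordered segment with nearly the same effective time, around a nanosecond, despite the slower nitroxide. That is how simulated fluid DPPC can behave, for reasons still unknown. Labs disagree, so I will check before drawing.

I will calculate the second-rank correlation function of the cross product of the carbon-5 C–H bonds, and fit order and time separately. The order will set each cone's width, and I will adjust each panel's diffusion coefficient to reproduce its own fitted time.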